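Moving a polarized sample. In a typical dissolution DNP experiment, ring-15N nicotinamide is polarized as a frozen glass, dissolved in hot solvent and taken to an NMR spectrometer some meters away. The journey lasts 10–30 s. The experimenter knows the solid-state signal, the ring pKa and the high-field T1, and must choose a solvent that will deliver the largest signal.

The solvent should be ordinary water made alkaline enough that the dissolved sample is at pH 12–13, which takes about 0.15 M NaOH. Neutral solutions lose nearly all their polarization in the weak field along the route, whatever the high-field T1 suggests. The lifetime improves far beyond the pKa of 3.35, and in strong base neither a protective additive nor a transfer magnet is needed. D2O does not prevent the neutral loss and performs worse in base. Because findings differ among laboratories, confirm the choice by measuring surviving signal at several pH values.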